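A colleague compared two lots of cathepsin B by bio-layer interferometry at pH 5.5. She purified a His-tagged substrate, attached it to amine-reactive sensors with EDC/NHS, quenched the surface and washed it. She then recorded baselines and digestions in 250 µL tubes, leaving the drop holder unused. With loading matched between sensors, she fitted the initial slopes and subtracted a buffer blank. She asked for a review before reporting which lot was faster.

Her procedure is sound. Tubes cause trouble at this pH when a His tag on Ni-NTA is what holds the substrate, because acid lets intact protein leach away and mimic cleavage. That situation calls for doing the final wash and digestion in 4 µL drops, where net loss essentially stops. Her substrate, however, is covalently coupled, and its tag plays no part in keeping it on the sensor. Moving to drops would fix nothing. She can keep the tubes and report the comparison from her blank-corrected slopes.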